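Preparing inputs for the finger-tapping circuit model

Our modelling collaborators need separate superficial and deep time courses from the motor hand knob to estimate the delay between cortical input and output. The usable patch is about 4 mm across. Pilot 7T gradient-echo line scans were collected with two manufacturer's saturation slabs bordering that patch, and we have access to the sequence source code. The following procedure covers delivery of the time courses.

1. Repeat the pilot settings with phase encoding, with and without saturation, and measure the cross-line width and retained signal. Thick slabs have soft edges, so neighbouring folds may contribute to both time courses and distort the fitted delay.
2. Replace the standard slabs for this target. Whether a scanner needs a positive gap or overlap, they realistically give 6–9 mm. Squeezing them to 4 mm destroys much of the wanted signal.
3. Program two inner SLR bands 3 mm apart, each 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. Their sharp edges allow a line of about 4 mm.
4. Add two outer bands (120 mm, product 2.7, 3.8 ms, 120°) to suppress the remaining head. Keep their soft edges clear of the line.
5. Use root flipping to reduce peak RF power, and a TR near 250 ms, because SAR becomes limiting around 200 ms.
6. Verify width, centring and residual fat each session before exporting time courses. Check temporal SNR too, since a sharper profile does not establish better functional sensitivity.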